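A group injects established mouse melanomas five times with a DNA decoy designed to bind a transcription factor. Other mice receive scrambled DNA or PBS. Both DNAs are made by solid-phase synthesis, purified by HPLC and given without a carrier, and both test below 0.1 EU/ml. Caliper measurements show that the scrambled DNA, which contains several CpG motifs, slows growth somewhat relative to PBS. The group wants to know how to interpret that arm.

Most people would first suspect the CpG motifs and redesign the control. Working forward from what enters the tumor shows that this is the right move here.

The delay relative to PBS can come from the DNA, from a carrier, or from material left over from manufacture. Needle injury and injection volume are shared with the PBS arm, and there is no carrier, so only the DNA and the leftovers remain.

What is left over depends on how the DNA was made. Plasmid grown in bacteria can apparently carry immunostimulants through an endotoxin-free kit and past a Limulus assay. Such plasmid should be extracted with Triton X-114 before its sequence is blamed. These DNAs, however, came from a synthesizer. There was no bacterial lysate from which anything could co-purify, so that extraction has no purpose here.

That leaves the DNA itself as the leading explanation, and unmethylated CpG is a known trigger of TLR9. The test follows directly:

1. Order the scrambled control again with each CpG reversed to GpC, keeping its length, backbone and purification the same. Check that the change creates no binding site for the transcription factor.
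2. Randomize mice with similar tumors to PBS, the original control, the revised control and the decoy.
3. Match the DNA dose, injection volume and schedule, and measure the tumors blind.
4. Compare whole growth curves, accounting for repeated measurements of each mouse.

If the revised control tracks PBS while the original still delays growth, the CpG reading is supported. If both controls delay growth, examine backbone effects and other forms of DNA sensing. Finally, judge the decoy against a control that matches its own chemistry and CpG content.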